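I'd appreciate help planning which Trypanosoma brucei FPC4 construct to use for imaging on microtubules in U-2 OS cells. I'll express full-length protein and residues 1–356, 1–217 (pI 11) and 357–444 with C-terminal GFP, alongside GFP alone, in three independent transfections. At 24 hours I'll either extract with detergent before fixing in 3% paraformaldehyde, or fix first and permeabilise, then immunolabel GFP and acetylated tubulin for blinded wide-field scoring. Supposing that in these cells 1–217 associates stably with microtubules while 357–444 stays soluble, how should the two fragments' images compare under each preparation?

Fragment 1–217 should show microtubule filaments in both preparations, most cleanly after extraction. Fragment 357–444 should look diffuse when fixed first and be essentially absent when extracted first. Of the two, 1–217 is the one to use.

Fixing first retains both bound and free protein, so 1–217 filaments will sit over some haze, especially in strongly expressing cells. The 357–444 fusion, at roughly 37 kDa, should fill the cytoplasm and enter the nucleus, much like GFP alone. Extracting first, in a microtubule-stabilising buffer, washes out soluble protein and leaves stably bound protein behind. Blank extracted cells are therefore expected for 357–444, with the fixed-first coverslips confirming expression.

A fragment with a pI of 11 could stick to acidic tubulin during extraction, but that would not explain filaments in cells fixed beforehand, so your paired preparations cover this. Expect 1–217 to follow the acetylated microtubules, and possibly additional filaments, since that antibody labels only a subset of the network.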